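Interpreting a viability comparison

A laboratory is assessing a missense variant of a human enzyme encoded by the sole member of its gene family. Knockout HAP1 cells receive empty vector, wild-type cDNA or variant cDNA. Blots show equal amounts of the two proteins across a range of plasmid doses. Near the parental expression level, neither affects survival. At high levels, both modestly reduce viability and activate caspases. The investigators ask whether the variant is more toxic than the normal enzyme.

A hasty report might call the variant harmful because it kills more cells than vector at high doses. That would attribute to the mutation an effect the normal enzyme shares. The proper reference is wild type at the same expression level.

This reference can itself mislead when the host expresses a redundant paralog. Resident and introduced activity may together make wild type toxic, concealing a variant's gain of function, and the constructs should then be compared with and without paralog knockdown. Here, however, the gene has no other family members. No paralog exists to contribute activity, and the ordinary analysis applies.

Normalize each readout to the vector control for its dose and experiment. Calculate the variant-to-wild-type ratio within each independent experiment, average the log ratios at each dose, and convert the mean and its confidence interval back to ratios. A narrow interval around one supports the conclusion that the variant adds no appreciable toxicity under these conditions. It leaves open whether the variant has lost catalytic function, which requires an activity assay.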